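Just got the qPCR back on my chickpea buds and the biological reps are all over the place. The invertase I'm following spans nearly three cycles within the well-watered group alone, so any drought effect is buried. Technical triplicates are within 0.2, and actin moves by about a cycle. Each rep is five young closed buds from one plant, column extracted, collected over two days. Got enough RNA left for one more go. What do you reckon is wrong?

My best bet is that your pools contain different developmental stages. Young closed chickpea buds can span premeiosis to nearly mature pollen, and invertases, especially anther cell wall forms, change sharply over that range. One older bud can dominate a pool of five. Your triplicates show that the qPCR pipetting is fine.

Next comes collection time, since invertases respond to sugar supply and time of day. Third is RNA input or reverse transcription, although actin's one cycle would explain only part of your three.

Before using any RNA, calculate invertase Cq minus actin Cq for each plant, and plot it against collection day, hour and extraction batch, plus bud size if you have notes or photos. Grouping by day or hour points to timing, while grouping by batch or poor purity points to the preparation. If normalising leaves only modest scatter, you may mainly need more plants.

Don't spend the last RNA on an identical repeat. Make cDNA from equal amounts of DNase-treated RNA in one batch, with no-RT controls, and dilute it about fivefold to cover several assays. Run invertase, actin, two more references such as EF1α and GAPDH, and an anther stage marker such as a chickpea homologue of the tapetal gene AMS. Test new primers on leftover cDNA first. If better normalisation removes the scatter, you've rescued the experiment. If invertase tracks the marker among the controls, stage is the likely culprit and you'll need fresh material.

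For that collection, measure 20 to 30 buds and squash their anthers in acetocarmine to find a narrow length window for your stage. Do this separately for droughted plants, whose buds may be smaller at the same stage. Take about six plants per treatment, alternating treatments within the same two-hour morning slot, and freeze buds straight into liquid nitrogen. If you need two days, sample both treatments equally on each and include day as a block in the analysis.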